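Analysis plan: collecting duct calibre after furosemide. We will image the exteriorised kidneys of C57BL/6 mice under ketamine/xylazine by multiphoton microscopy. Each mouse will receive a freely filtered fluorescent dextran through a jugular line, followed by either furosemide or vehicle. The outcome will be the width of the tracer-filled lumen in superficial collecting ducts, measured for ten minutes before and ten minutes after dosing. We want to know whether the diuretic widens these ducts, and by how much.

These images arise because the glomeruli filter the dextran from blood and tubular fluid carries it downstream, outlining each lumen.

Delivery would need more effort if the outcome were calcium inside the duct cells. Rhod-2 AM placed under the capsule barely labels them, even with sulfinpyrazone, so that work calls for micropuncture with 10 µM dye at 5–10 nl/min for 15–20 minutes. It also needs matched baseline and vehicle recordings, since some cells spontaneously brighten about threefold. Our outcome is luminal width, which requires no dye to enter a cell.

We will identify ducts by their mixed, bulging cells downstream of a Y-shaped junction. At fixed positions, we will measure width perpendicular to the duct axis in the plane where the lumen is widest. For each duct, we will subtract mean width before dosing from mean width afterwards, then average those changes within each mouse. We will report the difference between treatment groups with a confidence interval, counting mice as replicates. The tracer will be given intravenously as planned.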